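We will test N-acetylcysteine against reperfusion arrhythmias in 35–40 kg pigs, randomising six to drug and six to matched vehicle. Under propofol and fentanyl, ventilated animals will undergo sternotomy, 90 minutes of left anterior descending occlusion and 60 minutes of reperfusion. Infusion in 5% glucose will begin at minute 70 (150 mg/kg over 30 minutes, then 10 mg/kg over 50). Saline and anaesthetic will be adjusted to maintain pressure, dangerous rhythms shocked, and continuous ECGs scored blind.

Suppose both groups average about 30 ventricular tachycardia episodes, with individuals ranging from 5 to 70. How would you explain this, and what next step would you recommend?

Drift in potassium, pH, lactate or renal function could alter arrhythmias, but hiding a benefit would require a substantial disturbance concentrated in the treated pigs. With randomisation, matched vehicle, controlled ventilation and only 150 minutes of occlusion and reperfusion, that is unlikely. Local changes in the ischaemic myocardium should dominate, and routine blood gases would confirm this.

Late delivery is also a weak explanation. About 100 mg/kg will have been given by reperfusion. Pigs have few collaterals, so little reaches the ischaemic tissue beforehand, but it arrives with the first returning blood.

Precision matters more. A range of 5–70 suggests a standard deviation of roughly 20–25, giving a 95% interval for the difference of about ±30 episodes. Even a halving could be missed.

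I would report no detectable effect of this regimen, with a moderate benefit still possible. Most likely, the arrhythmias depend mainly on ischaemic territory, calcium overload and re-entry, which a late antioxidant changes little. Next, analyse reperfusion episodes separately with a negative binomial model, alongside tachycardia duration, fibrillation and shocks. Detecting a halving would take roughly 30–45 pigs per group, so I would expand only if those outcomes or myocardial oxidation markers suggest activity.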